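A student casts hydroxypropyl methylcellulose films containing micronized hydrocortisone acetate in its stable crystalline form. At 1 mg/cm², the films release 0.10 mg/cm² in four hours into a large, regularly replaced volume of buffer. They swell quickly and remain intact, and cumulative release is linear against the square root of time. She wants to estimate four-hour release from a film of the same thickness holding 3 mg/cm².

Start with what the gel contains. Amorphous nanoparticles can dissolve faster than drug escapes a persistent gel, so higher loading may cause internal precipitation and lower the mass released. These particles, however, are stable crystals. They dissolve only up to saturation, so the ordinary Higuchi derivation applies.

Let A be the total drug per volume of gel, Cs its solubility there, and D its diffusion coefficient. As the outer particles dissolve, they leave a depleted layer of depth h. Concentration falls across that layer from Cs to nearly zero, so the mass released per area, Q, follows Fick's law:

dQ/dt = D × Cs / h.

When A greatly exceeds Cs, mass balance gives Q ≈ A × h. Substituting for h and integrating gives:

Q ≈ √(2 × A × D × Cs × t).

At equal thickness, tripling the loading triples A and multiplies Q by √3. She should expect about 0.17 mg/cm², or roughly 6% of the payload, and can confirm this with her usual release test.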